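A method that reliably finds one form of something can be nearly blind to another. Microscopists see this with IB4, a lectin used to count microglia in mixed rat brain cultures. Activated, round cells shine, while branching cells can merge with the background, so untreated cultures are undercounted most.

Scattering users see it when they search for peptide β-sheets by their usual 4.8 Å reflection. Certain fibrils are built of sheets yet lack that signal, perhaps because they pack at an angle. In both cases, only a different readout exposes the omission.

We ask screening users to consider this before submitting samples.

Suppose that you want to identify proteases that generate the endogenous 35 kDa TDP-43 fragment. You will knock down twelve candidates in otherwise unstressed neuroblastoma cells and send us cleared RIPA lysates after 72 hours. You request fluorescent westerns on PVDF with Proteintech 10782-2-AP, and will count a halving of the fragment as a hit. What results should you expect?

You may get handsome full-length bands and no hits. The intact protein is the readily seen form, while the fragment, like the branching cells or unusual fibrils, may never register even in controls. A relevant protease would then be crossed off your list.

For reasons still unknown, this polyclonal can miss basal fragment despite immunogen overlap, hiding decreases as large as the one you seek. Request Abcam ab57105 instead, at 1:1,000 overnight at 4°C. Results from other labs vary, so send a pilot first, containing control cells and cells given CHIR99021 for 24 hours. This GSK3 inhibitor can cut the fragment by over half. Start the screen once the control band is clear enough to quantify a loss of that size.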